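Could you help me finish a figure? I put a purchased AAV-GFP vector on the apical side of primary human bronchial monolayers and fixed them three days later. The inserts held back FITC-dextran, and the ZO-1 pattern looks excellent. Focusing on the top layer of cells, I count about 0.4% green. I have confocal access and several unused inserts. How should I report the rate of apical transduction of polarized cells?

A tight, well-stained monolayer can still carry unpolarized cells on its surface, and your top-layer count favors them. Take full-height confocal stacks and view each green cell from the side. Does it sit among its neighbors and share their ZO-1 belt, or perch above it? Report the first kind as a percentage of all cells in the sheet, and list the second separately.

Don't dismiss the perched ones yet, since epithelia can eject infected cells. Use your spares to see whether vector-free inserts carry as many, whether positives start within the sheet at earlier times, and whether apical washes contain green cells.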